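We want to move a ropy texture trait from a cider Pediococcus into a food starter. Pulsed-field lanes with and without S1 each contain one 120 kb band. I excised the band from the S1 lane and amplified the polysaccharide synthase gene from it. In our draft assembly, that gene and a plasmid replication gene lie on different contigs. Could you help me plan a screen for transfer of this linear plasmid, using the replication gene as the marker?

Your marker will only work if it sits on the same molecule as the synthase gene, and the gel has not shown that. The slice could contain both a plasmid that migrates untreated and a similarly sized circle that left the well only after S1. You might then select recipients carrying the wrong one.

First, list the contigs that cannot be joined to the chromosome and make a specific probe for each candidate replicon, covering both of your contigs. Exclude cross-hybridization, rerun equal loads with and without S1, and transfer the gel without trimming off the wells.

If the synthase signal moves from well to band while the marker stays in the band in both lanes, or the reverse, they are on different plasmids. If they behave alike, confirm linkage by closing the assembly.

Next, check the word "linear," since circles can also band without treatment. Digest at a unique site distant from the putative ends. A circle gives a single full-length fragment, whereas a linear plasmid gives two smaller ones, of which one probe may see only one.

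Finally, screen recipients for the synthase gene and a marker from its verified carrier.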